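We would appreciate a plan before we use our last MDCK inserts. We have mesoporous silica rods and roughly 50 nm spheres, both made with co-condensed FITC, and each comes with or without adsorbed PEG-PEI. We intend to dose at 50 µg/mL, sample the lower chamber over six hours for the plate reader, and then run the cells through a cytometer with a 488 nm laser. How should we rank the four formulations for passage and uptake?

Base the passage ranking on dissolved samples and four separate calibrations. Intact PEG-PEI-coated particles can be around 5 to 20 times dimmer in neutral buffer, even though a cationic surface sounds as if it should brighten fluorescein. Raw readings could therefore reverse your ranking. Allow for the top of that range with your spheres, but treat it as a provisional guide, since it has not been widely checked.

1. **Measure brightness before dosing.** Give the bare controls the same incubation and washes as the coated particles, and test the saved supernatants for dye. Match silica concentrations and choose a single gain that captures bright and dim samples. For each shape, calculate R = (coated − blank)/(bare − blank).

2. **Reserve all four dosing suspensions.** Dilute each in the medium used in the lower chamber to make its own standards. Include medium blanks.

3. **Dissolve everything together.** Add NaOH to a final 1 M in samples, standards and blanks, and leave them rocking overnight. This frees the dye into the same alkaline conditions and improves detection.

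4. **Convert signal to concentration.** Use about 490 nm excitation and 520 nm emission. Divide each blank-subtracted signal by the slope for its formulation, then express the amount transported as a fraction of the dose.

5. **Repeat the brightness comparison on digests.** An R approaching 1 suggests that the dye's surroundings caused the dimming. An R that stays low suggests that label was lost.

6. **Be cautious with trace passage.** The assay detects total dye, so a small signal does not establish that intact particles crossed.

7. **Keep the cytometry qualitative.** Do not divide cell intensities by R, because pH inside cells changes brightness further. If the dimmer formulation gives brighter cells, that supports greater uptake, whereas darker cells are inconclusive. For a numerical ranking, use a pH-insensitive label or a label-free measurement.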